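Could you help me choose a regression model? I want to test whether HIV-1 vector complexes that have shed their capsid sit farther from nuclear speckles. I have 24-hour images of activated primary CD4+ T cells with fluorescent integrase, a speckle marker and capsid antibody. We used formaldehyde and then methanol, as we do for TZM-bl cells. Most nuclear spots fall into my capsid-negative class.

Hold off on modeling, because your negatives may be capsids concealed by CPSF6. Unmasking needs validating per cell type: methanol alone serves HeLa-derived TZM-bl, but your T cells also require PF74.

Repeat with 15 µM PF74 for 2 hours before formaldehyde, or less if proven effective, followed by 10 minutes in ice-cold methanol. Check for spot loss against DMSO.

Measure speckle distances separately without PF74, since it can move complexes, open capsids and expose DNA. Report the two measurements separately, as neither sample supports your spot-by-spot regression.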